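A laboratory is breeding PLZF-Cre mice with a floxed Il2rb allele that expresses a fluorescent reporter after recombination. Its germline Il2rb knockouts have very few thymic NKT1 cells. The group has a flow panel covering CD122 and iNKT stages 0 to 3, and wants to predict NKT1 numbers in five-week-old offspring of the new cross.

PLZF turns on just after positive selection, which suggests a germline-like defect. However, Cre must accumulate, both alleles must be excised, and existing CD122 must decay or be diluted. Meanwhile, cells keep maturing.

Each stage therefore contains a deleted fraction, d, and an undeleted fraction, 1 − d. Estimate d from the reporter, checking biallelic excision in sorted cells.

Fluorescence is background plus a signal proportional to receptor abundance. Deleted cells therefore retain the fraction

r = (deleted − background) / (stage-matched control − background).

With mean intensities and normal expression in undeleted cells, the population retains (1 − d) + dr of its receptor. This approaches zero only when d approaches one and r approaches zero. Measure both at every stage, and predict severe depletion only if most cells lose CD122 before they need it.

In this cross, expect d to start near zero and rise without reaching one, while r stays above zero. The prediction is roughly normal numbers, stages and subsets, including NKT1. Because floxed alleles differ, confirm this in a pilot.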